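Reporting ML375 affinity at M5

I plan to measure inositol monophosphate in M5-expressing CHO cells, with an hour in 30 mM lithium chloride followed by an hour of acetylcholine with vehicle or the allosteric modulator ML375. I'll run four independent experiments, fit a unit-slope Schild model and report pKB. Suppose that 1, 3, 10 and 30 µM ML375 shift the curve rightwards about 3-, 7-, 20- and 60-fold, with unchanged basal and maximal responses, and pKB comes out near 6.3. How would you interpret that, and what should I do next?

The thing to check is whether a competitive equation can fairly describe an allosteric ligand. A modulator's shift eventually reaches a ceiling set by its cooperativity, and forcing a unit slope through that plateau would bias pKB. Your numbers let us test this. The dose ratios minus one are 2, 6, 19 and 59, and dividing each concentration by these gives KB values of 0.50, 0.50, 0.53 and 0.51 µM. The free Schild slope is therefore essentially one, with no flattening.

For a modulator acting on affinity, the dose ratio is (1 + B/KB)/(1 + αB/KB), where B is its concentration and α is the cooperativity factor. When α is very small, this reduces to the Schild equation with the same KB. Even a hundredfold ceiling would have cut your top shift to about 38-fold, so the ceiling is probably several hundredfold or more, too distant to distort the estimate.

The unchanged maximum also deserves some care, because receptor reserve in CHO cells can make reduced efficacy look like a purely rightward shift. That would change your account of how ML375 inhibits, but would have little effect on KB while the shifts remain parallel and the plot linear.

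I would report pKB of about 6.3, or KB of about 0.5 µM, with its confidence interval, as a sound functional affinity estimate. The behaviour is consistent with strong negative cooperativity with acetylcholine, although these data alone cannot distinguish it from competition. Give the free slope alongside the constrained fit, and report only a bound on cooperativity. Going above 30 µM to find the plateau is more likely to run into solubility problems. The useful next experiment is [3H]NMS binding, using dissociation kinetics to look for direct evidence of allostery and acetylcholine competition with ML375 to estimate affinity and binding cooperativity independently.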